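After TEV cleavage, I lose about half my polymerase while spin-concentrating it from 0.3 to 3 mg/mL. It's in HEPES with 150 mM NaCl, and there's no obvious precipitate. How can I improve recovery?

Most likely the polymerase is sticking to the membrane or aggregating in the concentrated layer against it, and neither need give a visible precipitate. I would first raise the NaCl to 300 to 500 mM and add 5 to 10% glycerol and 0.5 mM TCEP, since polymerases are often less soluble at low salt, especially after losing a solubility tag.

1. To limit aggregation, spin at about 2,000 g at 4 °C in five-minute bursts, mixing gently between them.
2. To limit adsorption, use the smallest practical device, prerinse it with buffer, and try regenerated cellulose if you are using PES. Afterwards, rinse the membrane with 50 to 100 µL of buffer, which often recovers a useful amount.
3. To exclude leakage, keep the flow-through and use a cutoff no more than a third of the protein's mass.

Run matched fractions of the input, retentate, flow-through and an SDS wash of the used membrane on a gel. Protein in the wash indicates sticking or aggregation, while protein in the flow-through indicates leakage. The gel will also show whether part of the apparent loss is just the cleaved tag or TEV passing through.

If recovery stays poor, bind the protein to a small heparin column at 150 mM NaCl and step-elute with high salt, or concentrate before cleavage. Stop at 1 to 2 mg/mL if that is enough.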